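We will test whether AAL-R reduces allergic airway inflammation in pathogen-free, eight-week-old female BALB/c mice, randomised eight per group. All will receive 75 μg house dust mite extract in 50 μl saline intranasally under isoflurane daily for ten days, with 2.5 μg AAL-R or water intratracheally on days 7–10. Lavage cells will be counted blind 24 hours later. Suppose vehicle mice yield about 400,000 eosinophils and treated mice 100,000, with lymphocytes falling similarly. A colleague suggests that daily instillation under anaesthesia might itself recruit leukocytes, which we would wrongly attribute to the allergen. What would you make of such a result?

I would read this as AAL-R reducing allergic airway inflammation, with about 75% fewer lavage eosinophils and a similar fall in lymphocytes, provided the spread among the eight mice per group is ordinary.

Repeated instillation under anaesthesia can recruit some leukocytes, but both groups receive the same isoflurane, intranasal dosing and intratracheal procedure. Any resulting background is shared and cannot explain the difference between them. It is also the wrong size and type. Saline instillation causes at most a modest, mainly neutrophil and macrophage response, and lavage from pathogen-free BALB/c mice without allergen typically contains very few eosinophils, roughly a few thousand or fewer. A count of 400,000 is far beyond that and is characteristic of the response to house dust mite.

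A saline-only group would show how close the treated mice come to baseline, but it isn't needed for this comparison. With randomised allocation and blind counting, the result supports the conclusion that AAL-R given on days 7–10 substantially suppresses eosinophil and lymphocyte accumulation in the airways during continued allergen exposure.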